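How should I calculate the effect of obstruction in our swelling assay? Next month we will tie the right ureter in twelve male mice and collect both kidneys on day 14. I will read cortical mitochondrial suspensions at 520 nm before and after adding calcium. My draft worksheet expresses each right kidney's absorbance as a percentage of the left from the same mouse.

Setting the opposite kidney to 100% is common, but it assumes that kidney stays normal. After a fortnight of added workload and shared circulation, its mitochondria may also show low absorbance, making a large effect look small or absent.

Book sham surgeries for the same days, and run all three kidney groups together with matched protein. Use obstructed versus sham for your effect, and left versus sham to check the supposed control, with confidence intervals for both. Compare absolute starting absorbances as well as calcium responses, since both sides may begin swollen.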